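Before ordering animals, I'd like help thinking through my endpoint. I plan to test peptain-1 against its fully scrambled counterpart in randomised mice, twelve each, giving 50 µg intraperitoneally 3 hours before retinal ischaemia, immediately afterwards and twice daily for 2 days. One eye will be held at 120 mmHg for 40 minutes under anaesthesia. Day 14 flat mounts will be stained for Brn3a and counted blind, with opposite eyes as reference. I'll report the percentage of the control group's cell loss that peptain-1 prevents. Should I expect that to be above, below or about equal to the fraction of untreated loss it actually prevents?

My comparison depends on whether mice given scrambled peptide lose as many cells as untreated mice would. A scramble keeps the composition and charge, so it could retain some nonspecific chaperone activity and make peptain-1 look weaker. However, full scrambling destroys the arrangement of hydrophobic and charged residues that client binding depends on, unlike a single substitution. I would expect little protection at this dose.

How much would matter? If peptain-1 truly prevented 60% of loss and the scramble 10%, I would report 50/90, or about 56%. The scramble would need to prevent about a third of the loss to drag that down to 40%, and I see no reason to expect that.

I also wonder about the opposite eyes, since they receive systemic peptide and can show mild responses to the injury. Any change in their ganglion cell counts should be small beside the ischaemic loss, and largely shared between groups.

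I expect the reported percentage to be about equal to the fraction of untreated loss prevented, with any bias smaller than the sampling error. I would keep the design and describe the endpoint as preservation of Brn3a-positive cells relative to scrambled control.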